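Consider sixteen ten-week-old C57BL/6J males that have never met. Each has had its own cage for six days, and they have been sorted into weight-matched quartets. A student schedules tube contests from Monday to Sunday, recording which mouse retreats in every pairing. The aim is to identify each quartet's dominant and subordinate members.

Ranks will probably still be shifting on Sunday, because tube contests seem too brief to establish dominance between strangers. Begin instead with resident-intruder encounters, in which every pair spends 30 to 60 minutes in each partner's home cage. Divide each male's defensive time by the pair's total. High shares predict low rank, whereas attacks and weight tell little. Then run two tube round robins daily for at least a week, requiring four consecutive identical rankings. Laboratories differ on this effect, so confirm that your winners repeat more often than coin flips would.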